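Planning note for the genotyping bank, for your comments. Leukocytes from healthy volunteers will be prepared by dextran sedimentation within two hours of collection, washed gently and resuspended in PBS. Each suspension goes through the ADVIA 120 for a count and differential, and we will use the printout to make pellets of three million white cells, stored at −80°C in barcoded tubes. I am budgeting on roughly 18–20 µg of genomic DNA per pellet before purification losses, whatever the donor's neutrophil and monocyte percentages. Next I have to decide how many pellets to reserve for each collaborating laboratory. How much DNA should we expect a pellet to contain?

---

What does one white cell hold? A diploid human nucleus contains about 6.5 pg of DNA. Three million therefore contain about 19.5 µg. Does the differential change that? No. Neutrophils have lobed nuclei and monocytes are large, but both are diploid, like lymphocytes. Very few circulating cells in healthy people are copying their DNA.

Could the cells distort their own count? Neutrophils and monocytes contain peroxidase, which the ADVIA uses to classify them. But its primary white count comes from the basophil channel, which counts by light scatter after stripping the cytoplasm from most cells. Differences in peroxidase should therefore not bias the total. What about the red cells and platelets left after dextran? They have no nuclei, and platelet mitochondrial DNA adds negligible mass.

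Could the cells change the suspension while it waits? Activated neutrophils can clump, stick to plastic and expel DNA. That would matter in an old or roughly handled preparation. Here the blood is fresh, the donors are healthy and the washing is gentle. The count also follows the washes, so earlier losses reduce the number of pellets rather than the content of each.

Will their nucleases destroy the DNA in storage? I expect very little activity at −80°C, and ordinary extraction buffers inactivate them on lysis.

I find no good reason to change your budget, and I am confident in it. Expect about 18 to 20 µg per pellet before purification, regardless of neutrophil and monocyte percentages. Go ahead as planned, and reserve pellets according to each laboratory's needs and its usual extraction recovery.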